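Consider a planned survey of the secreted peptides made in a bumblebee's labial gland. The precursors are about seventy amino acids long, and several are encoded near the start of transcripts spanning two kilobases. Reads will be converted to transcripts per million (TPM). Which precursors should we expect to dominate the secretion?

These transcripts are mostly 3′ untranslated region (UTR). Reads accumulate over both regions, so, ignoring the 5′ end, TPM is proportional to fC + (1 − f)U, where f is the coding fraction of the length, and C and U are mean coding and UTR depths. With small f, U dominates. In certain ant venom genes, U far exceeds C, giving high TPM despite scarce peptide. Inspect each leader's U/C against similar transcripts. For gene-specific excess, try ranking on C, an unproven predictor, and measure the peptide before declaring it major.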